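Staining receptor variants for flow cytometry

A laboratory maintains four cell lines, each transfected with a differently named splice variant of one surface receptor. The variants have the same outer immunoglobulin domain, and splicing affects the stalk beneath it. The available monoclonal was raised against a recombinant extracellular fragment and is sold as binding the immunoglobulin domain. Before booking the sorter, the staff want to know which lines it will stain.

Translate the four inserts, merge any that encode identical proteins, and align each protein with the complete immunizing fragment. The catalogue description is insufficient because that fragment may include stalk sequence that only some variants share. Expect staining where the whole fragment is present, and regard partial matches as undecided. Test those with an extracellular tag, staining for tag and receptor in separate colors. Tag-positive cells lacking monoclonal signal display an unrecognized variant. The segment found in all recognized variants and no others probably holds the epitope, although altered folding can mimic its absence.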